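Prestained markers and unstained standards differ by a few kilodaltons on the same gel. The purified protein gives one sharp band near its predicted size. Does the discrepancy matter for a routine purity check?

No, a few kilodaltons of disagreement is normal and doesn't matter for a purity check. The dye attached to prestained markers changes their migration, so their apparent sizes are approximate and vary with the gel and buffer system. Use the unstained standards when quoting a size, and the prestained ones for following the run or checking transfer. SDS-PAGE generally estimates size only to within about 5 to 10% anyway.

Purity is judged by what else is in the lane, and one sharp band near the predicted size is the result you want. Just make sure you loaded enough to reveal minor contaminants. Ordinary Coomassie detects roughly 50 to 100 ng per band, so a 5 microgram load should show an individual contaminant at around 1 to 2%. If you want a visual benchmark next time, run a fiftieth of that load nearby to show what a 2% impurity would look like.

If your lane was reasonably loaded, record the protein as a single band by SDS-PAGE, note the load, stain and ladder, and carry on with your experiments.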